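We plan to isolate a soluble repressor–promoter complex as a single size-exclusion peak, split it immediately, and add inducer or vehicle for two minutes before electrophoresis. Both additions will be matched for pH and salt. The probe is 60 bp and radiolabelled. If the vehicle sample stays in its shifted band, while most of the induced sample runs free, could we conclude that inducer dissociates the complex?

Most people would ask whether the addition simply changes the buffer, but your matched vehicle covers that.

A subtler issue arises whenever one pool's growth is credited to a single source, since other sources may feed it too. In a crude binding mixture, a ligand can free DNA by preventing nonspecific precipitation, leaving promoter affinity almost untouched. That requires a supply of DNA that would otherwise be insoluble.

You have no such supply. You start with isolated soluble complex, and without inducer it stays that way, so the freed probe must come from it.

You could therefore conclude that inducer promotes dissociation under these conditions. Run the gel as planned, and report the free fraction with inducer beside that with vehicle.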